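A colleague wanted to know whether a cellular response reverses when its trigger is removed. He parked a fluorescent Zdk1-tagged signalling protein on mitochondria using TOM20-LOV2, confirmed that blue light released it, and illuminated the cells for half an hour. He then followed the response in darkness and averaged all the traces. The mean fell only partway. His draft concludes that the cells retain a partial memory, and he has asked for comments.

The conclusion requires that the protein went back, and he has shown only that it came off. Fast LOV2 reversion is insufficient, because rebinding also takes accessible anchors and mobile cargo. His anchor tends to aggregate. His mean could thus blend cells that recovered completely with cells that were still being stimulated.

He should first examine cargo cell by cell, taking the minimum epifluorescence in an area clear of the nucleus and crowded mitochondria. After bleach correction, R = (F_lit − F_end)/(F_lit − F_base) gives the share of the rise that darkness undid. Only cells with R near 1 and cargo visibly back on mitochondria can support memory, and the draft should count those left out.

If recapture is complete, his construct can stay. Otherwise, he should rebuild it as TOM20, coiled coil, moxBFP, coiled coil, LOV2, then repeat with dim light and a long dark period, saving the activating BFP exposure for last. He should at least double his sample, as around half may still fail. Experience with this redesign covers just one cargo and cell line, so a pilot comes first.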